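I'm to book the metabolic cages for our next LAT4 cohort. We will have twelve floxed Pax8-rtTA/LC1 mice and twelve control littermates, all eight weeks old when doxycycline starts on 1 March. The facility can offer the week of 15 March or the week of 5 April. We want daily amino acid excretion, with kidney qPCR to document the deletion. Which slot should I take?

The March slot is tempting, and the mRNA would be almost gone by then. But at two weeks the cortex still carries about two thirds of its LAT4 protein, so I'd risk measuring too small a defect. April gives me five weeks, which with a booster should mean about 90% loss.

I need to request ten days of 2 mg/mL doxycycline in 2% sucrose for every cage, with bottle changes every two to three days, plus a second round on 28–30 March.

I'll set aside three mice per genotype for the start of our slot. I want cortex alone, as medulla clears earlier, with each sample split for qPCR and a membrane blot. After correcting to β-actin, I'll take one minus knockout over control as the loss.

If both readouts have dropped about 90%, the others go into the cages. If only RNA has, I'll retest two to three weeks on. If neither has, I'll check recombination and redose.

I'll book 5 April and put the booster on the animal room calendar today.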